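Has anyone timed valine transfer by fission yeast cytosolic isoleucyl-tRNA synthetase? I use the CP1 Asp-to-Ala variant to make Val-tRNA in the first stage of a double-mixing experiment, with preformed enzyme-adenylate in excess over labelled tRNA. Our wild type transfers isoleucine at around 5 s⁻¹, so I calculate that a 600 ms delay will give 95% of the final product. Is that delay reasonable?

It could leave you with less than half. Your calculation assumes that disabling editing leaves synthesis alone. The two sites are well separated, yet this replacement can reduce steady-state charging to a third or a quarter, and it can slow transfer too. People often point to normal transfer in the *E. coli* variant, but that behaviour is not universal.

For your enzyme, budget for 1 to 5 s⁻¹. The range is wide because an effect on transfer itself is confirmed in only one bacterial orthologue. Sluggish steady-state charging would be a hint at most, as it might reflect product release.

To find your rate, run the variant with valine and quench at 420 ms and 5.5 s. Remove the blank from both readings, take f as early product over late product, and compute k = −ln(1 − f)/(0.42 s). Refine this with an exponential fit through points at 0.25, 0.5, 1, 2 and 4 of the resulting half-lives. Make sure the signal flattens and k holds when you double the enzyme.

Then set your delay to 3/k for 95% completion. That could be as long as 3 s.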